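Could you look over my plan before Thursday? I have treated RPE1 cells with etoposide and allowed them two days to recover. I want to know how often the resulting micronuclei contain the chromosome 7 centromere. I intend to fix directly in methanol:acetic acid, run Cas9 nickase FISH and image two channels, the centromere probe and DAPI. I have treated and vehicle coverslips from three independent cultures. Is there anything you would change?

Your plan can go ahead as written. Fixing directly in methanol:acetic acid causes trouble when you also want to immunostain histones such as γH2AX, because the acid extracts them. In that case, you would complete the staining on methanol-fixed cells first. Both of your channels report DNA, which this fixative retains.

1. Fix in fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C, and wash three times in PBS.
2. Carry out nickase binding, helicase unwinding and hybridization at 37°C, including a no-guide control.
3. Counterstain and collect z-stacks with constant settings.
4. Identify micronuclei by DAPI with the labels hidden, then score each for the probe.
5. For each culture, report micronuclei per cell and the fraction that are probe-positive.

Check that most vehicle nuclei show the expected centromere spots, so that a negative micronucleus is meaningful. If you ever add a histone antibody, verify staining before acid against a methanol-only control, since experience with it varies between labs.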